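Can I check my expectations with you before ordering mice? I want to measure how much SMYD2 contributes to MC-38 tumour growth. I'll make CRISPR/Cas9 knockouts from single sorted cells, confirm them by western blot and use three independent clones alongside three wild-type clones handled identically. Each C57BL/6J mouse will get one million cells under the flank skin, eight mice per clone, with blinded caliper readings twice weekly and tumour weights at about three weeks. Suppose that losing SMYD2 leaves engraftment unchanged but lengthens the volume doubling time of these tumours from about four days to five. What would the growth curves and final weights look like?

The flank isn't the colon, but both genotypes share that site and your assumed doubling times apply there, so it doesn't alter this prediction. Over 21 days, wild type gets about 5.25 doublings and knockout 4.2, giving a twofold gap. If they only diverge after a week of establishment, the gap is nearer 1.6-fold. Your three clones per genotype are the replicates for testing that.

I'd expect similar take rates and curves that overlap early, then separate visibly during weeks two and three, with the knockout slope 20% shallower on a log scale. Final knockout weights should be roughly 50–60% of wild type, perhaps 0.5–0.6 g against 1 g.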